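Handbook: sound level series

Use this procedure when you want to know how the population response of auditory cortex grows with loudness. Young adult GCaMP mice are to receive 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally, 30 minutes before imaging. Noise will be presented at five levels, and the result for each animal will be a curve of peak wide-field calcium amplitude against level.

Wide-field signals arise from calcium-dependent fluorescence pooled across many neurons. Chlorprothixene barely alters these responses, though it can severely weaken arteriolar dilation. That weakening is known only from example recordings and differs between labs, so vascular projects should check it in their own arterioles. This procedure needs only calcium amplitude.

1. Shuffle the sound levels, so that drift does not favour any of them.
2. Divide each fluorescence change by its prestimulus baseline, to allow for differences in brightness.
3. Average repeats to reduce noise, and plot the peaks.

Proceed with the usual sedation.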